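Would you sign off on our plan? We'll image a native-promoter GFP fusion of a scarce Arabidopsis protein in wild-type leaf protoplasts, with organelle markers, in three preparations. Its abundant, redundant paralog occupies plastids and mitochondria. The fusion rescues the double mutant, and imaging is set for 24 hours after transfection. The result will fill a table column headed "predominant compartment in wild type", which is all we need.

Tag interference is the standard worry, and the rescue largely answers it. Your design also puts a weakly expressed protein alongside a much commoner equivalent. Through some unknown process, that arrangement can keep a secondary location out of sight, so someone compiling a full inventory might record plastids and miss mitochondria.

It could happen in your cells too, but it wouldn't change your entry. You are asking where most of the protein sits in wild type, and the paralog is part of that condition. A pool that appeared only after its removal would not overturn the answer.

Go ahead as planned. Keep the main signal below saturation, check it against the markers in single sections, and enter the compartment that consistently dominates across your three preparations as the predominant wild-type location.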